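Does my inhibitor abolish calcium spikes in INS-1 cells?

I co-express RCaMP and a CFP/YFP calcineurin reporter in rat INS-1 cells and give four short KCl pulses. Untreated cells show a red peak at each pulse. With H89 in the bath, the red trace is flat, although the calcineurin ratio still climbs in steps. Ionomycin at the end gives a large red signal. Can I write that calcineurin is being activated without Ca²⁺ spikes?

First, image the high-affinity indicator YC-Nano50 together with RCaMP in sister dishes, with and without H89. Leave out the calcineurin reporter, since it shares YC-Nano50's colors.

Early RCaMPs have a Kd near 1 μM, versus about 50 nM for YC-Nano50, so weakened spikes can escape them. This can happen in KCl-pulsed MIN6 cells under H89, and your calcineurin steps hint at the same thing. Ionomycin only proves that RCaMP sees large rises.

Keep your pulses identical, adding H89 beforehand and to every wash. Normalize the background-subtracted yellow/cyan ratio and the red intensity to baseline, and confirm that both follow every untreated pulse. Then count reversible, pulse-locked YC-Nano50 rises that exceed those from buffer-only exchanges.

If only YC-Nano50 responds, write that spikes persist in parallel cells but RCaMP misses them. Don't call them unchanged, because this sensor saturates and buffers Ca²⁺. If neither responds, exclude saturation at rest before reporting no detectable spikes. The evidence for this problem is limited to one drug and cell line, so let your own dishes decide.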